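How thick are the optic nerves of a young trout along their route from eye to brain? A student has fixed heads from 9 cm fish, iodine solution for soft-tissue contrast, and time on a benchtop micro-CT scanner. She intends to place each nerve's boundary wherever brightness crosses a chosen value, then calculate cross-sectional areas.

Start with what the detector records. For a beam with normalised spectrum S(E), a thickness L of material transmits T = ∫S(E) exp[−μ(E)L] dE, where μ is attenuation at energy E.

Reconstruction assumes that −ln T grows in proportion to L. However, the most easily absorbed photons disappear first, so it grows more slowly. Fish lenses soak up iodine, and a ray crossing both therefore registers less attenuation than their separate contributions would sum to. The shortfall appears as darkness between the eyes, where her nerves run, and could make them look thinner. Rescaling against air and water transforms every voxel alike, so the band survives.

She must therefore extract both lenses before staining. She should open each moist eye slightly at the corneal rim, snip the suspensory ligament and accommodatory muscle, and ease the lens free. Leaving the eye cups in position preserves the nerves.

The skull needs no opening. She can start with four days in 50 mL of stirred aqueous 1% iodine and 2% potassium iodide (w/v), changed daily. The error's size is unknown, so she should check a spare head for streaks and penetration.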